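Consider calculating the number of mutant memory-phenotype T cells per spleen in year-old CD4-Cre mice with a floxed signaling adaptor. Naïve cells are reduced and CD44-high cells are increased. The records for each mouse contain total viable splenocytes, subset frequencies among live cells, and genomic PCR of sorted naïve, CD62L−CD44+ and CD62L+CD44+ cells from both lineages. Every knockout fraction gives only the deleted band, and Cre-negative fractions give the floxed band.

The natural first move is to multiply total cells, N, by subset frequency, f, and here that is correct. Each subset descends from cells that either deleted the gene or escaped deletion. If a fraction e retains it, mutants number M = Nf(1 − e).

When rare escapees expand to replace failing mutants, e can approach one. Here, the very subsets being counted show only the deleted allele, so e is effectively zero and M = Nf. Compare those counts with controls and report the increase as mutant memory-phenotype cells.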